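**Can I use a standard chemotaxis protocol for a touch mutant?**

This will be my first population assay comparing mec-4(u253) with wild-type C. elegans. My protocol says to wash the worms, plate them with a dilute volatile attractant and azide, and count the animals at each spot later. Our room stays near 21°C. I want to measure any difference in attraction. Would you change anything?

I would change when the spots go on. After a wash, that mutant gathers in clumps for about 15 minutes, so your protocol starts before it has spread out. It might lose score as the gradient fades, or it might get there late and score the same.

Start both strains in the center of unseeded 9 cm plates with nothing spotted, and soak up the extra liquid. Wait 15 minutes and make sure the clumps have dissolved. If they have not, try giving both strains longer.

Next, put 1 µL of attractant (1:10,000 in ethanol) across from 1 µL of ethanol. Wait 5 more minutes before adding 1 µL of 1 M sodium azide to each. Give all plates equal time, over 2 hours, then count paralyzed worms in one stereomicroscope field per spot. Your index is (odor − control) / (odor + control). Keep track of the fraction trapped, and include ethanol-only plates for side bias.

This timing is workable, though not demonstrated to be better than yours. Use it as your default, including for wild type.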